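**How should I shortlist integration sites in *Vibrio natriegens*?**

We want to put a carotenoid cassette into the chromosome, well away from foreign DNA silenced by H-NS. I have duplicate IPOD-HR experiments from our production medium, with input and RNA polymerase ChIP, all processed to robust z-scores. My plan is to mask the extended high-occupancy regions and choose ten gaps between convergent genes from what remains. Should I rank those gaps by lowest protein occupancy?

**Best answer**

That ranking could put H-NS territory at the top of your list. IPOD measures recovery at a phenol-chloroform interphase, and some protein-bound DNA is depleted there. In *V. cholerae*, AT-rich acquired regions overlapping H-NS binding often score negative, while positive domains are GC-richer and enriched for metabolic genes. Your mask would miss every negative domain at any threshold, so rebuild it first.

1. Smooth the z-scores over 256 bp and 512 bp windows.
2. Seed domains where the 512 bp track's median over at least 1,024 bp exceeds the 256 bp track's 90th percentile. The looser 75th percentile suits a cautious mask. Extend while the median stays above threshold, stopping at zero crossings.
3. Multiply the scores by −1, recompute the thresholds, and call a separate negative set.
4. Keep negative calls only if they are depleted in IPOD versus input before polymerase subtraction, which can itself create troughs at busy genes.
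5. Require low polymerase occupancy, agreement between duplicates, and adequate uniquely mapped input. Poorly mapped repeats are missing data, so avoid integrating there too.
6. Before any filtering on composition, compare each set with the remaining genome for AT content, mobile elements, and known binding sites, using length-preserving permutations. Inspect the sign at any known silenced island.

Mask both sets, since positive domains can also be silent. Then choose your convergent gaps from the remainder, without rewarding strongly negative scores.

The negative set is your leading H-NS candidate, but the sign needs establishing for your species and protocol. Even the *V. cholerae* assignment rests largely on ChIP-seq from another strain. You can check with H-NS ChIP, or look for increased polymerase occupancy and transcripts within individual domains in an *hns* deletion.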